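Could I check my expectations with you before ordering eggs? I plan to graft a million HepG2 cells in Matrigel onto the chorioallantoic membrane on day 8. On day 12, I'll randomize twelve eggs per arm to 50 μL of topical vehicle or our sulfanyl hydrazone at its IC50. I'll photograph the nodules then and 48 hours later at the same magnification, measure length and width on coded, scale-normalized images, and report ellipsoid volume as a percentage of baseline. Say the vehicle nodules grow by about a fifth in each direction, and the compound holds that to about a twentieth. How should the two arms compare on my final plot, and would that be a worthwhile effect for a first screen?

Volume scales with the cube of linear size, so growth of a fifth in each direction gives 1.2³, or 1.73 times baseline, while a twentieth gives 1.05³, or 1.16 times.

If that difference proved misleading despite randomization and coded images, I would look first at the step from outline to volume. An overhead photograph cannot see depth, so a nodule that flattens can appear to grow. To erase your effect, though, treated nodules would have to finish about 30% taller than controls, relative to their starting heights. That is a large systematic change for grafts prepared alike and given the same vehicle, so I think it unlikely.

The outline also includes Matrigel, fluid and host tissue. Both arms start with the same matrix and have four days to settle, and inert material would generally dilute a percentage change in the tumor. Reduced swelling could contribute, but it would have to account for more than half the starting volume to explain the whole gap. Fixing the nodules at harvest would let you check their cellularity later.

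Your plot should show vehicle at about 173% of baseline and compound at about 116%, a gap of 57 percentage points. Treated nodules would finish about a third smaller, with roughly 78% less volume gain, which means slowed growth without regression. That would be a worthwhile first-screen effect, provided embryo survival is similar between arms. I would go ahead, ordering enough spare eggs to have twelve established grafts per arm on day 12.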